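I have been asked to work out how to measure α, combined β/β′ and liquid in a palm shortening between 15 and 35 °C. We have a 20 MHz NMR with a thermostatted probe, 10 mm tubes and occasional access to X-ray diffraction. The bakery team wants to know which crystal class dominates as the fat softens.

Most people would worry about tubes changing temperature during measurement, but the thermostatted probe covers that.

My concern is that I must split overlapping signals using shapes chosen beforehand. If one choice is wrong, the free quantities bend to compensate. Cell lineage analysts meet this when they freeze a roughly clustered family tree and re-date it: growth can come out much too fast, possibly because misplaced cells force divisions early.

Giving β/β′ a single damped sinc would be my frozen tree. In cocoa butter, one function per phase can label a quarter of the signal α when none is detectable, probably because the α Gaussian soaks up what the sinc misses. For palm fat this is only a suspicion, but I could name the wrong dominant crystal.

I'll therefore record 100 µs of free induction decay followed by CPMG echoes covering the liquid decay, and fit non-negative amplitudes over restricted distributions. α gets Gaussians at 11–13 µs only. β/β′ gets damped sincs at 0.145–0.190 rad/µs, with damping tuned on a well-tempered sample, plus exponentials at 17–45 µs. Semisolid covers 50 µs–2 ms, and liquid 2 ms–1.2 s. Since these windows come from cocoa butter, I'll take cold and partly melted samples for diffraction. If the windows transfer, fitted α should be small wherever diffraction finds none.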